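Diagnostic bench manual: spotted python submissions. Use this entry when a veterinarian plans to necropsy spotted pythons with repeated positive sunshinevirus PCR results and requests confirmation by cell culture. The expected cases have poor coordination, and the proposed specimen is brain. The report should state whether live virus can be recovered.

1. For the first few cases, culture hindbrain, pooled liver and kidney, and a same-day oral-cloacal swab. In carpet pythons infected for months, damaged brain fails in routine culture while high-load swabs and often liver and kidney succeed. Spotted pythons may differ.
2. Verify brain lesions histologically, so the comparison includes damaged tissue.
3. Include positive and uninfected controls, and require syncytia plus quantitative PCR confirmation, to avoid misreading cultures.
4. Treat all-negative results as inconclusive, because culture misses infections.
5. Keep brain if it succeeds at least as often. If it fails while others succeed, switch to those.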